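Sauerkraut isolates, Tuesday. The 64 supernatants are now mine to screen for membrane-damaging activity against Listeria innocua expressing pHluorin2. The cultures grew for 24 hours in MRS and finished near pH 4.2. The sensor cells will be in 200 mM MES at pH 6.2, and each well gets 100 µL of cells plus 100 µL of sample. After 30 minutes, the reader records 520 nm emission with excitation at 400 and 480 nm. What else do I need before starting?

I need NaOH, to adjust every supernatant to pH 6.2 before mixing. Despite the MES, this much acid and lactate can weaken the fluorescence and wipe out both peaks. An active isolate could then look inactive, or the reverse.

I also need a 440 nm excitation reading. Unless it falls below the mean of the other two, I cannot use that well's ratio, however normal it looks, and must check the pH and retest. The evidence for this collapse is narrow, so I'll scan cells with our producer's supernatant, both adjusted and unadjusted.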